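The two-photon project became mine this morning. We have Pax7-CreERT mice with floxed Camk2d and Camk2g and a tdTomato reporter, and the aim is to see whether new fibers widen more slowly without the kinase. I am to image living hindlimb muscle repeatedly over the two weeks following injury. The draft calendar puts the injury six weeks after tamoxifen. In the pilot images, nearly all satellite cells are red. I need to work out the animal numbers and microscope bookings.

What does a red cell actually tell me? Cre has acted at the reporter, but kinase made earlier could still be there. A satellite cell that stays asleep can retain CaMKII for three months or longer, so I could film apparently normal growth in cells that still contain it. Pushing the date back would give me no assurance.

I need these cells to divide first. After tamoxifen, I will give every group, Cre-only mice included, a cardiotoxin injury and eight weeks to recover. That should dilute the old protein and supply the rebuilt fibers with knockout nuclei.

I also need extra mice for a western blot of myoblasts from the healed muscle, alongside controls. Persistence is only thinly documented, and I want direct proof of loss. Only then will I damage the same muscle again and start imaging, with day 14 as my main endpoint.

Beforehand, I should record fiber size and Pax7-positive cell counts to catch leftover deficits. Any slower growth could originate in the fibers themselves, since they will now be mutant too.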